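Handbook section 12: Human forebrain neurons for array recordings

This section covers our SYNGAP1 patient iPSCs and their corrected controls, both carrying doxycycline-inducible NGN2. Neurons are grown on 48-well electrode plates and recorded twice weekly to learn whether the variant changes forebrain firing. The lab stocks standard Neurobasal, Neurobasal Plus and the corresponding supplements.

1. Keep Neurobasal Plus/B27 Plus away from neurons for the first week after replating. Early exposure shifts even forebrain-patterned cells toward posterior identity, although they still fire.
2. Prepare cells with six days of LDN193189, PD0325901 and IWP2, followed by two days of doxycycline. Patterning works best when finished before induction.
3. Replate in standard Neurobasal with vitamin A-free B27, because retinoids are the suspected, though unproven, cause.
4. Introduce Plus seven days after replating, when it supports firing with little effect on identity.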